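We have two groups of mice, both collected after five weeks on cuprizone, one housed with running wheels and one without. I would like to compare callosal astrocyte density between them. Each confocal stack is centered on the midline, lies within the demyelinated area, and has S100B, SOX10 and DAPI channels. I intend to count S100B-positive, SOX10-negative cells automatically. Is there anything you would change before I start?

Go ahead with the automated count you describe. S100B becomes a poor choice in the lateral corpus callosum, where it can leave about a third of astrocytes unlabeled. Your stacks all come from the demyelinated midline, where it labels nearly every GFAP-positive cell, so you can take advantage of its easily segmented cell bodies. SOX10 already removes the oligodendroglia it also stains.

Compare the software with blinded hand counts in both housing groups, divide cell numbers by sampled volume, and average within each mouse. Report the density of S100B-positive astrocytes at the midline.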